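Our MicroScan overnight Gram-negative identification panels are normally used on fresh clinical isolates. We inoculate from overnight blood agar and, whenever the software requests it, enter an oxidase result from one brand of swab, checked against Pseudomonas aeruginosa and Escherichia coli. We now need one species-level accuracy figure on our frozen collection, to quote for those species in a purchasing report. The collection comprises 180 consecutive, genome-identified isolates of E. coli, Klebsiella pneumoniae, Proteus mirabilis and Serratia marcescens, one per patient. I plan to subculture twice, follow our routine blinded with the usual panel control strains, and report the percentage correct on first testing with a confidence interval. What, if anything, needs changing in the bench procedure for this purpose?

The panel registers growth and biochemical colour changes, which the software matches to a species, sometimes with an oxidase result added. So the figure will describe that whole routine against the genome identification, and I need to see whether anything here would distort it.

Freezing comes first. Stressed cells could give weak reactions, but two subcultures ending on overnight blood agar provide actively growing colonies many generations past the thaw, in the condition normally used.

The oxidase swab deserves a closer look. All four species are oxidase-negative, and a false positive could steer the software to the wrong genus. The two controls show that the swab distinguishes a clear positive from a clear negative, though they don't prove it behaves with every isolate, such as a pigmented Serratia. Would that spoil the figure? The same swab is used at the same prompts on clinical isolates, so any such error belongs in the routine's accuracy. Changing the reagent, or entering negative because I know what the collection contains, could flatter the result. I would need to separate swab errors from panel errors only if the aim were to assign their cause.

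Next I consider selection and scoring. Consecutive isolates, one per patient, avoid favouring easy strains or duplicates. The reference is independent of biochemistry, blinding protects the readings, and counting first tests prevents repeats from rescuing failures. The pooled figure will be weighted towards the commoner species, but one figure for this collection's four species is what is wanted. If accuracy were 95%, 180 isolates would give an interval of roughly 91% to 97%, and that uncertainty will be reported.

I find nothing in the bench procedure that needs changing for this purpose. I would run it as planned and quote the result as first-test accuracy of the routine MicroScan workflow for these four species combined.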